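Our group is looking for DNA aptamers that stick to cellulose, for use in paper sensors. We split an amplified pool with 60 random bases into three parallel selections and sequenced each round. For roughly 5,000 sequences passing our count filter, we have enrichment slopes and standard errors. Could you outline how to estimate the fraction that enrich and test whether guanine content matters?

Begin by working out how many separate founders those sequences represent. PCR errors give abundant molecules close descendants, which can pass your filter and appear in all three selections. Should one family fill a fifth of the dataset, its fate would sway your fraction, its guanine content could drive your slope, and your error bars would be too small. Only your own data can show the extent of this.

1. Obtain the Hamming distance, or mismatch count, for every pair, including any sequenced constant regions. Switch to edit distance for unequal lengths.

2. Draw a histogram. The expected distance between strangers is L(1 − Σp²), for L random positions and base frequencies p. Four equally common bases give 45 mismatches out of 60. Pairs just a few bases apart are effectively never coincidental.

3. Join sequences by single linkage at successive cutoffs, and settle within a stretch where assignments stop changing. If none exists, examine alignments and present results at several cutoffs.

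4. Record each family's size and its share of apparent hits. With singletons only, ordinary sequence counting is valid.

5. Let the member with the greatest weight, w = 1/SE², stand for each family. Selecting the most enriched would bias you upward. Divide significantly enriching representatives by total families, and compute binomial limits from those two numbers. State the sequence total as well.

6. Model enrichment against guanine content with a random effect for family. To quote R², reduce families to weighted means, Σwx/Σw, each carrying weight Σw. Verify the conclusion on representatives alone, because abundant singletons shrink the mixed model's residuals.

The resulting fraction applies to families you could detect, since clustering cannot recover molecules lost early or filtered out. Enrichment is also relative to the pool average, so test cellulose binding directly.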